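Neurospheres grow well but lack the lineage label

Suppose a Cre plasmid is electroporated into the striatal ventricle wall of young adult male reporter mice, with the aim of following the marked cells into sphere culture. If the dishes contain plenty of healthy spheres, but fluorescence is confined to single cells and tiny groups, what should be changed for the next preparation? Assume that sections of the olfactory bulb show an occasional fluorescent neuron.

**Cause.** Electroporation of this wall in adult mice essentially misses the sphere-forming lineage. It labels surface cells whose colonies reach 5-10 cells at most and do not persist. Unlabeled spheres still grow in normal numbers, so the thing to change is how Cre is delivered.

**Changes that do not help.** Exchanging GFAP, Nestin and CAG promoters gives the same outcome, as does extending the chase to eight weeks. FGF2, LIF and passaging all fail to rescue the labeled clusters.

**Meaning of the bulb neurons.** The electroporated population makes a few olfactory bulb neurons even though it yields no spheres. They could derive from a distinct lineage or from a small number of conventional stem cells. The correction is the same in both cases.

**Correction.** Activate an inherited GFAP-CreERT2 with tamoxifen, which produces labeled spheres of full size.

1. Generate experimental animals by crossing hGFAP-CreERT2 with Rosa26-stop-Tomato.
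2. Prepare tamoxifen in 9:1 corn oil:ethanol and give two gavages. Although 750 mg/kg works, it is an unusually high dose, so take your approved dose for the line as the starting point.
3. Allow seven days, then dissociate the ventricle wall.
4. Grow the cells in 20 ng/ml EGF, supplying EGF and 2% B27 every week.
5. Keep separate counts of full-sized spheres and small clusters, noting the fluorescence of each.
6. Passage at two weeks as a practical way to distinguish lasting colonies from transient ones.

**Effect on interpretation.** The label now covers GFAP-positive cells throughout the niche and no longer identifies ventricle contact. There is no established figure for the share of spheres that will be red, so record that share without setting a pass mark.

**Next preparation.** Stop trying to expand the electroporated clusters, and start fresh cultures from reporter mice induced with tamoxifen seven days earlier.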